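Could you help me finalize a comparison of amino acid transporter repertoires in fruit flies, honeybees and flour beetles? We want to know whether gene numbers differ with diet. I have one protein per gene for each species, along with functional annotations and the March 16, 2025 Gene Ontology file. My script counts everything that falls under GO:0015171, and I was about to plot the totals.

Hold the plot until you have checked what the script counts. That ontology file contains a mistaken is_a link that makes glutamate-gated ion channels, GO:0004970, a kind of amino acid transporter. These proteins bind glutamate and conduct inorganic ions. Even a perfectly annotated channel will therefore enter your total, and a difference in receptor numbers could look like a dietary adaptation.

I would proceed in three stages.

First, export all terms at or below GO:0015171 that contribute genes in any of the insects. Read each definition and require that an amino acid moves across a membrane. Where one fails, follow its parents to find where the branch was wrongly attached.

Second, remove GO:0004970, any other misplaced term, and everything beneath them from your term list. Use this same list for all three species. Recount from direct annotations, since tables with inherited terms may already call the channels transporters. A gene with a separate, valid transport annotation still counts.

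Third, break the totals down by family and domain. Investigate surprising groups, and make sure that the familiar transporters survived before you compare diets.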